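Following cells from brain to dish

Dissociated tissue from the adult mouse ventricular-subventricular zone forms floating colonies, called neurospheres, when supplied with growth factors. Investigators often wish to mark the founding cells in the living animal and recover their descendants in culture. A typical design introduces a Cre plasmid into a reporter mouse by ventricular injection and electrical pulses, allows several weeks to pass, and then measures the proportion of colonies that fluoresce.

Although transfection efficiency suggests that several percent should fluoresce, the realistic expectation is about zero. Delivery from the ventricle favors the ependymal layer and essentially bypasses the sphere-forming lineage. A GFAP promoter and an eight-week chase do not overcome this. The marked population generates occasional neurons in vivo, but its colonies stop at 5-10 cells and are lost on passaging.

The choice of labeling method therefore matters most. To obtain marked spheres, administer tamoxifen to GFAP-CreERT2 reporter mice, allowing for recombination in deeper astrocytes. For questions confined to culture, transfect sphere cells directly. Keep ventricular electroporation for studying cells that contact the ventricle.

Pilot about three mice per method, using tamoxifen induction as the positive control and sections from parallel animals to verify electroporation. Define a minimum sphere size beforehand and passage apparent positives. The number of mice required is the desired number of labeled spheres divided by the product of labeled fraction and spheres per mouse. If no spheres are labeled, change methods.

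This guidance rests on limited evidence in young adults, and rare late contributions remain possible. It does not extend to embryos, neonates, viral delivery or spinal cord.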